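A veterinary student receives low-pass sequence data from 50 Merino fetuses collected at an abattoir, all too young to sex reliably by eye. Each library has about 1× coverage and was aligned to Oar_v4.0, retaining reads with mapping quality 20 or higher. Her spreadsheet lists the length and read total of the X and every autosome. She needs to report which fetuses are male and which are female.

**1. What should she calculate for each fetus?**

She should convert totals to reads per base and form the ratio of X to each autosome. The 26 ratios have mean Rx and standard deviation s, giving confidence limits of Rx ± 1.96s/√26.

**2. Suppose a fetus has limits of 0.72 and 0.76, missing the human female threshold of 0.80. Does it need more sequencing?

No, this is what a female typically looks like on Oar_v4.0. Females fall about a quarter below the theoretical 1.0, and males fall to a little over 0.4. The bias is systematic, so extra reads would leave her just as unassigned under the human rule.

**3. How should she make the calls?**

She should plot every Rx, verify two modes, and find them by k-means (k = 2). Two cutoffs go in the gap, initially a lower limit above 0.65 for XX and an upper limit below 0.50 for XY. Other fetuses remain undetermined. As these thresholds are tentative, identically processed adults of known sex make a useful test.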